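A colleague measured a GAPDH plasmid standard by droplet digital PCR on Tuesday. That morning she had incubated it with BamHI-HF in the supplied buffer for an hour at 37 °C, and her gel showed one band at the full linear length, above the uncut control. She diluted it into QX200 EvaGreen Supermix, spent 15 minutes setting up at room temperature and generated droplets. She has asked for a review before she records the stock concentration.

Bench setup becomes a concern when BamHI-HF is expected to do its cutting inside EvaGreen supermix. At room temperature it can leave plasmid mostly supercoiled, and that template may amplify poorly and be undercounted. Her plasmid, however, was cut beforehand in the enzyme's own buffer, and the gel confirmed that it was linear. Nothing remained for the enzyme to do during setup, so no further incubation is needed. She should make the usual checks of droplet counts and blanks, multiply the measured concentration by her dilution factors and record the result.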